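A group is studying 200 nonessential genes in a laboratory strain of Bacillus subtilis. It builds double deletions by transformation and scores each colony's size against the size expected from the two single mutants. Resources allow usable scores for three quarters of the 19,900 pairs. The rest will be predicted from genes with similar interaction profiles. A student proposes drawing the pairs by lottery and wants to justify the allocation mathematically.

The usual approach is to scatter measurements randomly, and its flaw is that profiles overlap very little when coverage is low. We can derive whether that matters here.

Let each pair among N genes be measured with probability f. A third gene helps compare A with B only if it was tested against both, which has probability f². Thus A and B share about Nf² partners.

Alternatively, test m random genes against everything. The unmeasured fraction is approximately (1 − m/N)². Setting this equal to 1 − f gives m ≈ N(1 − √(1 − f)) common partners. At half coverage or less, this exceeds Nf², which is the likely reason a panel can impute sparse maps better.

Here f is 0.75. Scattering gives 200 × 0.75², about 113 partners, while the panel gives 200 × (1 − 0.5), or 100. Overlap is plentiful, and the student should use the lottery.

Counting partners does not prove accuracy, and practical results are mixed. To check, withhold some random scores from all similarity, feature and fitting calculations, then correlate them with their predicted values.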